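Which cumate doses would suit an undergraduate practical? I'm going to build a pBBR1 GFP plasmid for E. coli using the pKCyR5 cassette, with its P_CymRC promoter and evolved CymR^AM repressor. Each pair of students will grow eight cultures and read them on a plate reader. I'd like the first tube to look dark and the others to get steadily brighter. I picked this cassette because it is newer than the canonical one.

**Best answer:** Change two codons before choosing doses. CymR^AM carries S110G and A171V, which make it leak without cumate and respond strongly to small amounts. Used as supplied, it will give your students more background and a compressed brightness series.

Put serine back at 110 and alanine back at 171. Do both, since either substitution alone raises leak. Leave P_CymRC and the repressor's codon optimization alone. The resulting version, CymR^GV, regains the wider dose response and is tighter than even the canonical circuit, so switching to the older cassette would gain you less.

For the eight tubes, use ethanol alone and 2.5, 5, 10, 25, 50, 100 and 200 µM cumate. Dissolve the cumate in ethanol and give every tube the same solvent volume. Grow for 24 hours at 37°C in LB with 0.5% NaCl, then have the students calculate:

Expression = (fluorescence − blank fluorescence)/(OD600 − blank OD600)

The first tube will still make a little GFP, so call it "uninduced" in the handout, and build the class plasmid with CymR^GV.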